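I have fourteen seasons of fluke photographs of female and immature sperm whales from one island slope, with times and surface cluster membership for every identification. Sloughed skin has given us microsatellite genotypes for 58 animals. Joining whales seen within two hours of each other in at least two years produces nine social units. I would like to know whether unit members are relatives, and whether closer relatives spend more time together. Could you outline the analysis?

Examine each unit year by year before you accept that list of nine. Your links never expire, so fourteen seasons can lump units that gradually merged, or matrilines that often live apart. Lumping can dilute within-unit relatedness and strengthen the apparent preference for kin. Looking for a single bridging link will not protect you, because many pairs may qualify.

1. Put the genotypes aside. For each well-observed year, calculate every pair's half-weight index, 2x/(a+b). Here x counts days in the same coordinated cluster, within about 40 metres, and a and b count days each whale was identified.

2. Divide each yearly network by eigenvector-based modularity. Values above roughly 0.3 suggest subdivision. Assignments with absolute eigenvector values below 0.1 are uncertain.

3. Tabulate the days subsets spent together and apart each year. If they rise steadily from separation to near-constant company, keep the original units and date their merger. If association only fluctuates, keep one unit and label its modules. No validated cutoff separates these cases, so run the kinship tests both pooled and split.

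4. Test relatedness against shared unit membership by matrix permutation.

5. In units whose adult females are all genotyped, divide each pair's periods in the same cluster by the periods when both were identified. Treat zero denominators as missing. Drop pairs of mothers and dependent calves, keeping the calves' other pairs. Test against relatedness by permutation, with both two-hour and daily periods. Expect little power in small units.

6. Compare modules with genetic mother-offspring clusters to see whether separate matrilines explain any correlation. Repeat between-unit tests without merging pairs, since one pair can create most of a correlation.

Finding no subdivision in thinly sampled years does not show cohesion. There is also little evidence on how common mergers and subdivision are, so rely on your own yearly tables.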